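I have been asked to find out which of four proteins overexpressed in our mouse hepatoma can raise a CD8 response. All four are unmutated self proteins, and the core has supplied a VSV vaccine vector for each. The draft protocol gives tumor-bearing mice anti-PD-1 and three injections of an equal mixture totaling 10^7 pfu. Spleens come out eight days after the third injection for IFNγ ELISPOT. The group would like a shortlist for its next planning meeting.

The harvest date worries me most. Day 8 suits the response to VSV itself, but a response to an encoded self-antigen can build for weeks afterward. Each vector in this mixture also gets only 2.5 × 10^6 pfu, which may delay detection further. I could cross off a protein that would be clearly positive three weeks later.

I will therefore base the shortlist on a harvest about 30 days after the third injection. A day 10 cohort will show the direction of change, but it will eliminate nothing. Candidates get compared at equal dose per vector, and anything negative in the mixture gets another run alone at 10^7 pfu.

Both dates need mice given irrelevant-antigen vector at the same total dose with anti-PD-1, and mice given only anti-PD-1. The antibody can expand antitumor cells unaided, and vector without tumor antigen can suppress them, so neither group replaces the other. I will consult our survival curves and begin treatment early enough for these controls to last. Every mouse gets its date beforehand and every death gets logged, because survivors tend to be the better responders.

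For the plates, I will purify CD8 cells and test them against the hepatoma, an unrelated tumor, each candidate's peptides, a VSV peptide and medium. The late plates keep the early cell density, with a lower one added in case spots become crowded.

My readout is (stimulated spots − unstimulated spots) × 10^6 / CD8 cells plated. A protein stays if it beats the vector control from the same date and the peptide wells confirm specificity. Borderline but climbing counts earn a later sample.

Day 30 rests on limited evidence and may not be the peak, so my two cohorts will be our own check. Whether a shortlisted protein helps control tumors needs a separate experiment.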